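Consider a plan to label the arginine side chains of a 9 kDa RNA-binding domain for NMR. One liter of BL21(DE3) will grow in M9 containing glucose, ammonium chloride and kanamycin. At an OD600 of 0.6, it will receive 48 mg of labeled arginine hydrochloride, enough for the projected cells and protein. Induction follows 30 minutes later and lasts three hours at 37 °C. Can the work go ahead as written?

Begin with the assumption behind the quantity: that a cell offered a building block will stop making it and put the gift entirely into protein. Feedback regulation guarantees neither. If synthesis continues, or resumes as the supply is drawn down, the product contains a mixture of supplied and homemade material.

Here the salt provides only 40 mg/L of free arginine, and the strain has everything it needs to make more. The protein yield could be excellent while the arginine signals are disappointingly weak.

The response to arginine can be sigmoidal. Incorporation remains low up to about 40 mg/L and rises above 85% at 80–120 mg/L, so the budgeted dose may buy much less than half the signal of a doubled one. Consumption by polyamine synthesis has been suggested but not demonstrated.

Revise the plan to 80 mg/L of free arginine. Multiplying by 1.2 gives 96 mg of hydrochloride for the liter. If only 48 mg is available, use 500 mL, with the same timing. Since this behavior is not seen consistently across laboratories, first grow a small portion at the revised dose and confirm enrichment from the protein's mass increase.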